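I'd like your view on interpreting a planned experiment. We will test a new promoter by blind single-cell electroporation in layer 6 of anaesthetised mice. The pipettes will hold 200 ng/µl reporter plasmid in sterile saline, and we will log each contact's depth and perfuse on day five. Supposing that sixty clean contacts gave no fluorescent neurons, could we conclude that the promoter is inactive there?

Your argument treats reaching a cell as proof of leaving it able to express. Between those events you perforate it, in a fluid meant for its outer surface. Such fluid may upset the cell's internal composition, and a contact measured beforehand would reveal nothing of that.

Your saline could thus produce the blank by itself. In mouse cortex it yields virtually no labelling despite good detection, although this rests on one laboratory's experience and sodium damage remains a hypothesis. You could end up discarding a perfectly good promoter, so I would draw no conclusion about it.

Make up the DNA in potassium gluconate internal solution (125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP; pH 7.3, 290 mOsm). Go no further than an 8–10% resistance increase, and require spikes, evoking them with 2–5 ms current pulses if necessary. Include a second colour under a proven promoter, since many attempts will still fail. Then judge your promoter only in neurons that show that second colour.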